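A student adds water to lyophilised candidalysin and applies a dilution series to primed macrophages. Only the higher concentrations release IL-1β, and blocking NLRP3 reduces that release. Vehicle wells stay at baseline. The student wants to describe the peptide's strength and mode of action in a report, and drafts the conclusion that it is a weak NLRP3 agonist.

Question 1: Why might "weak" be wrong?

Answer: Water can leave most of the peptide in microparticles, so the nominal concentration overstates what is dissolved.

Question 2: Why might "NLRP3 agonist" be wrong?

Answer: Engulfed particles can activate that pathway themselves.

Question 3: What should the student do?

Answer: Dissolve new powder in neat DMSO first, and test around 1 µM and below against matched vehicle. Look for particles at 200× and repeat the blockade with both preparations. Dependence seen only with particles suggests an artefact. Results differ among laboratories, so the student must check.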